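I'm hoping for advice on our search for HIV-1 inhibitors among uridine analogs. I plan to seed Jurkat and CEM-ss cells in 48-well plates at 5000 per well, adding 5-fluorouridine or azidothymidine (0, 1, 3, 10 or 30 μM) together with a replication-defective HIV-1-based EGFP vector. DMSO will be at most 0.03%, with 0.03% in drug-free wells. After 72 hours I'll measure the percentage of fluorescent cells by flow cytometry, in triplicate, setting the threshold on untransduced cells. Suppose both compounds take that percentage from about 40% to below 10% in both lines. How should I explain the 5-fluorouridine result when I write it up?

A cell turns green in this assay only if it supports reverse transcription and integration and then makes enough EGFP to cross the threshold. A lower percentage can therefore reflect either a blocked viral step or a disabled host cell.

Azidothymidine lacks a 3′ hydroxyl and terminates reverse transcription at concentrations these cells tolerate. By contrast, 5-fluorouridine is a ribonucleoside with its 3′ hydroxyl intact. It enters cellular RNA and disrupts ribosome production, while its metabolite FdUMP inhibits thymidylate synthase, depleting dTTP and stalling DNA synthesis. Growth inhibition in leukaemia lines typically occurs at roughly nanomolar to submicromolar concentrations, so even 1 μM for 72 hours is likely to be strongly cytostatic or lethal. That is ample to explain a fall from 40% to below 10%. The matched 0.03% DMSO is negligible.

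Using a percentage offers limited protection. Killing green and non-green cells equally after expression would leave it unchanged, but here the drug arrives with the vector, so damage develops while transduction and expression are under way. Even cells that exclude a viability dye may make little EGFP. With only 5000 seeded, treated wells may also yield mostly dying cells and debris. Depleting dTTP could impair reverse transcription, but that would be part of the same host toxicity.

The result should be written up as reduced EGFP positivity most likely caused by antimetabolite toxicity, with no demonstrated selective anti-HIV-1 activity. Its resemblance to the azidothymidine result does not imply a shared mechanism. A stronger claim would require a titration down to about 1 nM, with absolute viable cell counts and live-cell gating in the same wells, plus treatment of previously transduced cells to check reporter suppression, allowing for the persistence of existing EGFP. Only inhibition well below the concentrations that impair growth or expression would justify calling it an inhibitor, and such a window is unlikely.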